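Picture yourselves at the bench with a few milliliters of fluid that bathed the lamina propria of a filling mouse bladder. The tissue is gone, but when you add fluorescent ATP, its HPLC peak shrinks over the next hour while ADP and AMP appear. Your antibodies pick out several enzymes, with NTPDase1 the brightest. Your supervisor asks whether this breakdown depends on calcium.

Most of you would look up NTPDase1, read that magnesium can substitute for calcium, and predict a slight slowdown. But a bright band does not tell you which enzyme controls each step. Chelate calcium in this mixture, keep the magnesium, and ATP can actually vanish faster while ADP hydrolysis shuts down. You have opened the tap and plugged the drain, so ADP rises.

Would the AMP peak warn you? It might look perfectly normal, possibly because ENPP enzymes make AMP straight from ATP.

So you must test the drain by itself. Wash equal enzyme portions identically into normal buffer or calcium-free buffer with 1.2 mM magnesium and 5 mM EGTA. For each, start one tube with 2 µM etheno-ATP and another with 2 µM etheno-ADP. Incubate at 37°C for an hour, sampling every two minutes at first, and quench in cold pH 4 buffer. Plot each substrate as a percentage of total etheno-purines.

The mechanism is unproven, and not every laboratory sees this pattern. Let your own curves decide the direction for each step.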